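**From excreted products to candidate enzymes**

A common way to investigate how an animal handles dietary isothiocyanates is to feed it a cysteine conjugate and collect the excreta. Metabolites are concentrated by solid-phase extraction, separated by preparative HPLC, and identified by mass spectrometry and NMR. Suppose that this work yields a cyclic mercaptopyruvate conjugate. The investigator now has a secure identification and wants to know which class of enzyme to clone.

The customary reasoning is that the product lacks the cysteine nitrogen, so an aminotransferase must have removed it. However, this hydroxy compound also forms spontaneously during purification from a 4-amino analogue that retains the nitrogen. Cleanup can thus erase the evidence for a different enzyme. Of the following steps, the first and fourth matter most.

1. **Examine fresh crude extract.** Run LC-MS before cleanup, including controls from a precursor-free diet. Search for an earlier reversed-phase peak 0.984 Da below the hydroxy form. For sulforaphane, the amino and hydroxy [M−H]− ions are 295.025 and 296.009.

2. **Follow the workup.** Reanalyze at each stage, and inject the amino fraction repeatedly as it stands. Conversion appears as loss of one peak with growth of the other.

3. **Shorten the isolation.** Extract freeze-dried feces with pure water, remove any co-eluting nitrile with a dichloromethane wash, proceed directly to preparative HPLC, and freeze-dry. This limits conversion but does not stop it. Acid has not been established as the cause.

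4. **Trace the nitrogen.** Feed conjugate made with [¹³C₃,¹⁵N]cysteine. Expect shifts of four daltons for the amino form and three for the hydroxy form. Both sulforaphane products reach nominal 299, so assign them by retention time.

5. **Inspect overlaps.** The amino form can co-elute with the cysteine conjugate, and its ³⁴S isotopologue has the same nominal mass as that conjugate, 297 unlabeled or 301 labeled.

6. **Assay before cloning.** Follow both products over time in tissue extracts, varying oxygen and keto acid supply. Retained ¹⁵N suggests oxidation to an imine and ring closure, making L-amino acid oxidases plausible. Choose aminotransferases if turnover requires a keto acid and the amino form is missing even from fresh samples and brief incubations.

Where the amino form is found, draw it between substrate and hydroxy product. Mark the oxidation as proposed and the final step as spontaneous, possibly during workup, and state that hydroxy amounts may include converted precursor. The evidence is limited to sulforaphane in one beetle species. The enzyme and the share of hydroxy form made in vivo are unknown, and transamination may operate in parallel.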